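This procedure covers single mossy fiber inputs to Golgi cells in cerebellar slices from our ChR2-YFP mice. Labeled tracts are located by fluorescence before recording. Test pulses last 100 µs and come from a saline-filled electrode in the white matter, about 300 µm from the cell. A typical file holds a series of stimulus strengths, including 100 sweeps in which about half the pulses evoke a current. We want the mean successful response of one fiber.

Threshold responses can mislead when brief light pulses excite a terminal directly. Successes may then be late, jittery and under half the unitary size, which calls for a small spot and measurement on the recruitment plateau. Findings on that vary between labs, so check it if you switch to light. Here an electrode fires the axon, and a full spike reaches a resting terminal. Ordinary minimal stimulation is appropriate.

1. Use the sweeps with roughly 50% failures, because weak current limits recruitment of neighboring axons.
2. Separate successes from failures against baseline noise. Many failures simply mean that the axon did not fire.
3. Confirm that latency is short and consistent, as expected of a direct connection.
4. Inspect the adjacent stimulus strengths. Responses should appear abruptly and keep their mean size with slightly more current, which supports a single fiber.
5. Average the successes and report that value as the unitary amplitude. It needs no correction, since a propagated spike is full-sized even when the stimulus barely triggers it.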